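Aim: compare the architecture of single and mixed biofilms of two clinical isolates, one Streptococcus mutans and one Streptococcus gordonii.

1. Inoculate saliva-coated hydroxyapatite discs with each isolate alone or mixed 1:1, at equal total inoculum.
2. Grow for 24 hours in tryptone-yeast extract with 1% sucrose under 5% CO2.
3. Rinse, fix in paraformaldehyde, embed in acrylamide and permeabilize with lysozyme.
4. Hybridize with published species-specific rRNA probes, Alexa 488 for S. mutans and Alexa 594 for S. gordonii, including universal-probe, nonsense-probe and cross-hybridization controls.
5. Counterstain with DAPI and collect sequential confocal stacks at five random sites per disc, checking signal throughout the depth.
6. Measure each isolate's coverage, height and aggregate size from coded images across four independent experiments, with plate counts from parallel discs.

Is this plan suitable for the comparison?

We can begin with the sugar budget. One percent sucrose is about 29 millimolar, enough to yield roughly 100 millimolar lactic acid if fully fermented. That exceeds what tryptone and yeast extract can buffer, so the pH may fall below five within the day, favouring the more acid-tolerant S. mutans. However, acid and glucan production are part of how these organisms build biofilms on sucrose. A reduced S. gordonii population would be a real outcome under the stated conditions.

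Could acid-stressed cells lose enough rRNA to disappear from our images? Growing streptococci carry roughly thousands to tens of thousands of ribosomes, while detection needs perhaps hundreds to a few thousand. A severalfold decline could dim them, but probably would not erase them. We would also recognize the problem as DAPI-positive cells lacking universal-probe signal, which would equally expose inadequate lysozyme treatment. A sequence mismatch in either clinical isolate would show up in its single-species biofilm.

Next comes transport. These biofilms are likely to be tens of micrometres to perhaps two hundred micrometres thick. Even if matrix and gel slow a short probe to roughly ten square micrometres per second, it crosses that distance in about an hour, within a usual hybridization. Light scattering may be more limiting, but signal is already being checked throughout the depth. The nonsense probe covers mineral background and nonspecific binding, while sequential imaging limits bleed-through.

As for structure, acrylamide supports the biofilm before lysozyme and repeated washes can loosen it. Aggregates tens of micrometres wide are well above confocal resolution. Glucan will be unstained, but our measurements concern where each isolate's cells sit. Chains and clumps can depress plate counts, although those only support the imaging. Each isolate starts at half its single-species dose in the mixture, a gap of just one doubling.

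I am reasonably confident that the remaining risks are small or would be exposed by the existing controls. We can go ahead as planned with this 24-hour comparison.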